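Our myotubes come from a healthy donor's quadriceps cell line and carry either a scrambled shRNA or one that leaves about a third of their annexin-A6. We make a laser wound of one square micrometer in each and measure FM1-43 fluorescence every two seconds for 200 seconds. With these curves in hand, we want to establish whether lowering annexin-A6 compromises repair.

Uneven residual protein probably produces graded leaks, so about half of short traces may defy classification. Unrepaired cells tend to detach later, which makes their disappearance informative, provided you know where they were. Therefore, photograph and number targets on gridded glass, wound them, and look again in an hour. Compare groups by missing wounded cells divided by all wounded cells. Because annexin depletion can prevent fusion, add the shRNA about eight hours into differentiation. Findings differ between labs, so check that unwounded cells stay and attached cells are viable.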